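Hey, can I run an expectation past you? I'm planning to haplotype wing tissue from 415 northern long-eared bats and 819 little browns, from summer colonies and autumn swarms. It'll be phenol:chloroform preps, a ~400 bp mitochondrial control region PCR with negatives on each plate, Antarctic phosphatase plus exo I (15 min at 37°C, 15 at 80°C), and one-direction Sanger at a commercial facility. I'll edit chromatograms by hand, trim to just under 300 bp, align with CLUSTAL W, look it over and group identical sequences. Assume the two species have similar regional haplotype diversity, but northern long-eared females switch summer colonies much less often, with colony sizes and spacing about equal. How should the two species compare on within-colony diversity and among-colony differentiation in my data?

Mitochondrial haplotypes pass through mothers, so I expect female movement to govern how they are shared among colonies. With similar colony sizes, spacing and regional diversity, less switching lets drift make different matrilines common in different colonies.

Could reading only one strand manufacture that pattern or hide it? A miscall can create a false haplotype, but under 300 bp of trimmed, hand-edited Sanger sequence should contain very few. Those would mostly add scattered singletons in both species. To erase a strong contrast, errors would have to be common and concentrated in one species, which seems unlikely with a shared workflow.

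I also consider the tandem repeats in Myotis control regions, where length heteroplasmy can scramble reads. That produces visibly mixed traces, though, so editing and trimming should catch it before it becomes false haplotypes.

I therefore expect northern long-eared bats to show lower haplotype diversity within summer colonies and greater differentiation among them, with higher FST and probably higher ΦST. Little browns should have more mixed colonies that share more haplotypes. I would analyse the autumn swarms separately, since they draw from multiple colonies and should show a weaker contrast.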